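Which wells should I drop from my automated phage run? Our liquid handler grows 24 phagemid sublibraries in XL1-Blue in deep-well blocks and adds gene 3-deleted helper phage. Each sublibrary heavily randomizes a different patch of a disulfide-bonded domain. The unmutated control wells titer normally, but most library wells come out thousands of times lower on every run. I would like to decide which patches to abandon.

Dropping those wells could discard useful sublibraries over a production problem. XL1-Blue has F pili, so phagemids encoding harmful variants may enter neighboring producers and depress the whole well's yield. That explanation is unproven, but you can check for suppression by mixing control and library cultures and looking for far less phage than the control's share predicts.

Purify each plasmid pool from cells grown without helper. Electroporate it into F-negative cells, such as DH5alpha, already carrying the helper genome, aiming for three transformants per clone. Produce phage there, keeping F-positive cells for cloning, recovery and titering.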